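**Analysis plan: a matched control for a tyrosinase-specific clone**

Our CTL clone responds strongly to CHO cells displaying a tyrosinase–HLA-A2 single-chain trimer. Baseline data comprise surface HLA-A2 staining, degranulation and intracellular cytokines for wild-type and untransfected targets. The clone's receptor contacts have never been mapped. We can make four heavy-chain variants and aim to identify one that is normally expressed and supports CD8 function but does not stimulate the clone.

**Candidates.** V152E, in mature heavy-chain numbering, will be the lead, accompanied by three other helix substitutions. All will carry the tyrosinase peptide so that loss of recognition is observable. K66A will not be presumed negative. Contacts important for other peptides may matter less here, partial impairment can still permit activation, and covalently attached peptide does not guarantee normal K66A expression.

**Primary criterion.** Transient transfectants will be cocultured with CTL for three hours. A variant advances only when CD107a, IFN-γ and TNF each reach untransfected background. A large but incomplete reduction counts as failure.

**Confirmation.** We will retest stable, high-expressing clones matched to wild type. Any TCR-like antibody staining will include an irrelevant-peptide trimer to reveal cross-reactivity. The selected mutation, transferred to a nonstimulatory trimer, must also strengthen responses to limiting agonist on the same cell.

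**Interpretation.** Evidence for V152E is confined to two specificities, making this validation essential. Conclusions will concern activation of this clone only. Residue 152 adjoins the groove, so altered peptide conformation remains a possible mechanism.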